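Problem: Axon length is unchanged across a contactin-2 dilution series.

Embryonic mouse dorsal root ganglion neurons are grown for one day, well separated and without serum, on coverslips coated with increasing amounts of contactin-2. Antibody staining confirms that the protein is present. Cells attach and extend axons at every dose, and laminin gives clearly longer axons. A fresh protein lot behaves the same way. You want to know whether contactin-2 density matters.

Likely cause: The glass already supports outgrowth, seemingly by collecting proteins shed by the cells. A strong promoter such as laminin can exceed this baseline while another active protein stays hidden.

Check: Culture neurons on uncoated coverslips, since this effect is not seen consistently across laboratories. Comparable growth there means your series cannot establish inactivity.

Fix: Eliminate the background and control dose through anchor spacing. Take hexagonal arrays of 5 nm gold dots, spaced 30 to 140 nm apart as verified by electron microscopy, and block the surrounding glass with polyethylene glycol (PEG) silane. Couple thiol-nitrilotriacetic acid to the dots and add nickel. Bind contactin-2 through a membrane-proximal His tag, using 1 µg/mL in PBS overnight at 4°C. Wash for 15 minutes five times, then plate.

Confirm: PEG without ligand should retain almost no cells, and staining and axons should halt at the array's margin. Plot length and attachment separately against 1.155 × 10⁶/d² molecules/µm², taking d as spacing in nanometers and assuming one molecule per dot. Albumin blocking is an unproven substitute.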